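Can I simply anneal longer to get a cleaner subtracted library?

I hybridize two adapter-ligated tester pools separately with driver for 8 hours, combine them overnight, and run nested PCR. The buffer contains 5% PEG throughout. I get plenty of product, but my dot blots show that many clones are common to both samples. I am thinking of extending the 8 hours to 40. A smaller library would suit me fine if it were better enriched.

Your clones descend from hybrids with a different adapter on each strand. These form after you combine the pools, from whatever stayed single-stranded during the first incubation. Shared clones persist partly because 8 hours leaves subtraction incomplete.

Waiting longer removes more shared strands, but it also depletes the strands that build the library. An abundant fragment's single-stranded concentration drops to roughly 1/(kt), with k the reassociation rate constant and t the time. By 40 hours annealing has nearly stalled, and combining tubes in the same buffer will not revive it. You could end up with nothing amplifiable instead of the small, clean library you expect.

So make two changes together. Extend the first incubation, then pool without denaturing and bring PEG to 15%, using 2.5 µl of 55% stock per 10 µl. Allow another 24 hours at 68 °C before dilution, end filling and PCR.

At constant PEG, trouble can start beyond roughly 18 hours, although that threshold is poorly established across materials. Check yours by running a few durations with and without the addition.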